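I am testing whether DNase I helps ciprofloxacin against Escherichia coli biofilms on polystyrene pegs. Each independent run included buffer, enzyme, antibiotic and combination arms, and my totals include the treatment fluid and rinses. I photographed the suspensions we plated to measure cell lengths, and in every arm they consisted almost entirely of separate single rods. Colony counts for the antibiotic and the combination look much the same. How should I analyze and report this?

You can compare the counts directly. Plating misleads in enzyme experiments when one arm reaches the agar as clumps and another as smaller pieces, as can happen with staphylococci, because the number of living cells behind each colony then differs. Your photographs show single rods in the plated suspensions from every arm. A colony therefore represents about one viable cell throughout, and you need no further dispersal or correction.

Convert each total to log10 CFU per peg and average the technical replicates within each run. Subtract the ciprofloxacin value from the combination value for that run. Then report the mean of those differences with a 95% confidence interval from a paired t analysis, treating runs as the independent units. Show the buffer and enzyme arms alongside, so that readers can see what each agent does alone.

If the interval includes zero, state that DNase I produced no detectable additional killing under these conditions. If it also excludes the smallest reduction you would consider useful, you can say that a benefit of that size is unlikely.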